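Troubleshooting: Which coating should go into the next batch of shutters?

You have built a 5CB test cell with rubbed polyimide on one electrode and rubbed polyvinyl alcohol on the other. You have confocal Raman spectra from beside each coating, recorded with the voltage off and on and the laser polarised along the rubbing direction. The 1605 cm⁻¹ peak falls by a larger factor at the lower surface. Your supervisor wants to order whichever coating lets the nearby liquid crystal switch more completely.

The usual approach is to pick the coating with the larger off/on peak ratio, but that ratio also contains an optical change. Switching alters the refractive index, which moves and distorts the focus by a different amount at each depth. Most of a coating's apparent advantage can come from where it sits in the cell.

Before ordering, return to the spectra and measure both the 1605 cm⁻¹ band (S) and the polarisation-insensitive 5CB band at 625 cm⁻¹ (N). Both come from the same volume, so dividing them removes the shared optical change. For each surface, calculate R = (S_off/N_off)/(S_on/N_on), carrying the noise in N into the uncertainty. Confirm on a uniformly aligned, untwisted cell that N stays constant as you rotate the laser polarisation.

Favour a coating only if the gap in R exceeds its uncertainty. If the gap disappears, decide on other grounds, although a thin anchored layer could still be unresolved. If your spectra omit 625 cm⁻¹, measure again, because raw ratios cannot rank the coatings.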